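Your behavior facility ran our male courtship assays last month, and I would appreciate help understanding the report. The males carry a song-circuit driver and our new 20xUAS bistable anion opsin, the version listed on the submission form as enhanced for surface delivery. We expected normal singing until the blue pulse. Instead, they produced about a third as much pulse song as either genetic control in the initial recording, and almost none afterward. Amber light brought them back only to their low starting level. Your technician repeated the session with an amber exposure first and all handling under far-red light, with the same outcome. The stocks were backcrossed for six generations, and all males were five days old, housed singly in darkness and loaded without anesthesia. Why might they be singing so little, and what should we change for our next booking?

The likeliest explanation is that the opsin partly silences the song circuit without light. Combining 20xUAS with enhanced surface delivery can put enough channel in the membrane for a small dark leak to matter. Blue and amber still switch it as expected, and the amber-first, far-red repeat argues strongly against accidental activation. Your controls and backcrossing make handling or background unlikely.

The other real possibility is that heavy expression has damaged the neurons or altered their development. The report can't separate these, but both call for less opsin.

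For the next booking, I would do the following:

1. Reduce expression with a 5xUAS or 10xUAS version, or one without the trafficking enhancement. If neither is available, try a weaker driver or rear at 18°C, with controls treated identically.
2. Include an adult-only group using tub-GAL80ts. Rear at 18°C, induce at 29 to 30°C for one, two or three days, and acclimate to the assay temperature. Normal song despite strong adult expression points to development, while song that declines with induction favors leak or ongoing toxicity.
3. Bring siblings without retinal supplementation. Normal singing would implicate functional channel, although continued poor singing is inconclusive because standard food supplies some chromophore.
4. Image a few brains and nerve cords beforehand. Missing cells or abnormal branches favor damage, whereas intact anatomy is more consistent with leak.
5. Book a small pilot with about 15 to 20 males per group, including the current genotype and both controls, using the same baseline, blue and amber sequence. Ask for chasing and wing extension to be scored too, to distinguish a song deficit from generally weak courtship.

Take forward the condition that sings at control levels, drops after blue and recovers fully after amber. If none does, use standard GtACR1 with green light during the silencing period. Your existing data support a reversible reduction in song, but from an already impaired baseline.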